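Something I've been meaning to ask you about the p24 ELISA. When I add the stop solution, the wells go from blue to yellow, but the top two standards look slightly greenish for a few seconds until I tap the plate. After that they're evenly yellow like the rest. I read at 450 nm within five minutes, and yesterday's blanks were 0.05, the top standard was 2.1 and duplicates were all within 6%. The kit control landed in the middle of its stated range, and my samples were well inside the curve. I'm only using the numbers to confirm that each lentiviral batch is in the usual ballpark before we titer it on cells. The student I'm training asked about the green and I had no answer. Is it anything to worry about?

No, that's normal. The acid turns the blue TMB product yellow, and until it has mixed through the well you see both colors together, which looks green. The top standards show it most because they contain the most blue product. Your blanks, duplicates and kit control all look good, so use the numbers as they are.

Have the student add stop solution in the same order and at the same pace as the substrate, then tap until every well is evenly yellow. A well that is still green would read low at 450 nm, so just mix it again before reading.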